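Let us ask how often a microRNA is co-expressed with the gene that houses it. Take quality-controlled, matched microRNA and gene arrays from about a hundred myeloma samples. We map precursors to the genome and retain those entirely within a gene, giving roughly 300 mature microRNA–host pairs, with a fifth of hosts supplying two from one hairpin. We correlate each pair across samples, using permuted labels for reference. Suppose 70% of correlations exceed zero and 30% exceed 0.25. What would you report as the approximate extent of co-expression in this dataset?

A microRNA cut from its host's transcript should rise and fall with that host, unless a separate promoter, processing or turnover uncouples them. With about a hundred samples, chance correlations centre on zero with a standard deviation of roughly 0.1. We therefore expect half of the permuted values to be positive, but only about 1% to exceed 0.25.

Two products of one hairpin share a precursor, so we might worry about counting both. Our 300 pairs represent about 250 hosts, of which 50 appear twice. This slightly reduces precision, but shifts the proportion only insofar as those hosts behave differently. Even if 40% of their pairs passed the threshold, against 25% of the rest, weighting each host once would move us from 30% to 28%.

We would report that about 30% of pairs, roughly 90, show at least modest co-expression at a correlation above 0.25, far more than chance predicts. The 70% above zero reflects a general positive tendency, to be read against the 50% expected without any relationship.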